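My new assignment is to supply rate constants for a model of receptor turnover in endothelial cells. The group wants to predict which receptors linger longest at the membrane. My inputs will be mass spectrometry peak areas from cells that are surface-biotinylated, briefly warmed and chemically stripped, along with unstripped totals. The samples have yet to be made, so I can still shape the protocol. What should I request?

The predictions hang on the smallest uptake values, and those are the easiest to overestimate. Some biotin stays on the surface after stripping and gets captured with the internal pool. If I just divide by the total, a receptor with 2% uptake and a 2% residual will seem to enter twice as fast, and its predicted stay will be roughly halved.

First, I need our own residual, since labs get different answers. I'll request unlabeled cells, unstripped cells kept cold, stripped cells kept cold and stripped cells that were warmed beforehand. We'll fix and permeabilize them, add fluorescent streptavidin and run flow cytometry.

Next, I'll deduct the unlabeled reading and scale to the unstripped one. Cold stripped cells give me r, and warmed minus r gives me f. The surface share is r(1 − f) / [f + r(1 − f)]. I'll also try smaller values of f, because my receptors needn't behave like the average.

At the bench, stripping and washing stay at 0–4 °C, with Mg/Ca-PBS for washes. Cells get three rounds in the dark of 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. A rinse follows, then 10 minutes of 5 mg/mL iodoacetamide, also in the dark, and another wash.

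If the surface share matters for slow receptors, intact cells then get 30 minutes in 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA. Extensive washing must precede reductant-free lysis, or stray streptavidin will occupy the internal label.

That mask works in HeLa. In endothelium, I want to see r decrease with f steady, and I'll look for injury or accidental warming if r doesn't move. I can't assume it lasts through the pull-down, either.

So I'll request an identically processed, never-warmed sample regardless, subtract its peptide areas before fitting, and give the modelers rates only for receptors clearly above it.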